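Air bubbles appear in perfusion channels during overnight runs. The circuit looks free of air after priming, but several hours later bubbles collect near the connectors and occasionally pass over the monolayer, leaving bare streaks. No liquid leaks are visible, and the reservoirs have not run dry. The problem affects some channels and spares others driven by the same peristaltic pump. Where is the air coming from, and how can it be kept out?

The likeliest source is dissolved gas leaving the medium as it warms, with connectors providing places for bubbles to grow. Because only some channels are affected, a fitting that draws in air is a close second.

- Outgassing is worst with cold medium and wherever pressure falls. Equilibrate medium in a vented vessel in the incubator overnight, along with the slides, tubing and connectors. Keep as much of the circuit as possible inside, so that medium doesn't cool and rewarm.
- Fittings on the suction side can admit air without leaking liquid, because they are below atmospheric pressure. Reseat or replace them, trim stretched tubing ends and replace worn pump segments. Arrange the pump to push medium through the channels, using a short, wide intake line.
- Small pockets can hide inside connectors after priming and dislodge hours later. Join fittings liquid to liquid, and tap them during a fast flush before attaching the cells.
- Returning medium can splash and feed bubbles into the intake. Keep the intake well submerged and away from the return, and check that the reservoir's vent filter is dry and open.

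To separate these, run the circuit without cells using equilibrated medium, swap the tubing sets between a good and a bad pump position, and note where bubbles first appear. A repeated trail from one joint indicates a leak, scattered bubbles growing on the walls suggest outgassing, and a single release suggests trapped air. If the fault stays with the pump position, check that cassette's clamping. Confirm a suspect fitting by capping the line, submerging it and gently pressurizing it with an air-filled syringe.

For the next run, also fit a bubble trap immediately before each channel. If bubbles persist, raise the reservoir 20 to 30 cm or add a little downstream resistance, since positive pressure helps keep gas dissolved, then recheck the flow rate. Exclude streaked channels from analysis, as the surviving cells will be mounting a wound response.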